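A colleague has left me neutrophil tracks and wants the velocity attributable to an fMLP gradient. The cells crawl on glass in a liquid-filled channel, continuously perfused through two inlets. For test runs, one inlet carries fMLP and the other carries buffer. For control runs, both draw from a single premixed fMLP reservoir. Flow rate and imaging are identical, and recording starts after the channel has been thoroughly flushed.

Subtracting the control is the natural first move, and it works here. I would hesitate with collagen droplets, where the gel might adsorb attractant and leave a gradient despite equal additions. These cells have no gel around them, and one constantly renewed solution bathes the whole control channel.

I'll calculate mean displacement per unit time across the channel, counting the test's fMLP side as positive. Then I'll take test minus control over the same window and report a confidence interval across independent runs.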